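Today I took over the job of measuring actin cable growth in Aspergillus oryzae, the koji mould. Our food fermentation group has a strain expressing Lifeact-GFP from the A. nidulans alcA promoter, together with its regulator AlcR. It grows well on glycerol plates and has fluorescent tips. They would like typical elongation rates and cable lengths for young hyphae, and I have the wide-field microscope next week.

My priority is to find the lowest Lifeact expression that still lets me track cables. Healthy growth on glycerol does not settle that. In A. nidulans, merely derepressing alcA this way produces enough probe to stabilize cables and cut their elongation to about a sixth, while colonies reach their usual size.

I will start with minimal medium containing 2% threonine as inducer and 0.01% glucose as repressor. In A. nidulans, that combination expresses less than glycerol and recovers most of the dynamics. Support is modest even there, and koji mould needs its own calibration.

My plan is to try 0.005%, 0.01% and 0.02% glucose with identical spore numbers, volumes and growth times, imaging each culture in its own medium. I will take a frame every 150 ms for 45 s and divide each in-focus cable's length gain by the time taken. Long, sluggish or meshed cables will tell me to add slightly more glucose.

For an independent check, I want GFP-tropomyosin near its native level in another strain. Putting both markers in one cell would only show them agreeing about the same stabilized cables.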